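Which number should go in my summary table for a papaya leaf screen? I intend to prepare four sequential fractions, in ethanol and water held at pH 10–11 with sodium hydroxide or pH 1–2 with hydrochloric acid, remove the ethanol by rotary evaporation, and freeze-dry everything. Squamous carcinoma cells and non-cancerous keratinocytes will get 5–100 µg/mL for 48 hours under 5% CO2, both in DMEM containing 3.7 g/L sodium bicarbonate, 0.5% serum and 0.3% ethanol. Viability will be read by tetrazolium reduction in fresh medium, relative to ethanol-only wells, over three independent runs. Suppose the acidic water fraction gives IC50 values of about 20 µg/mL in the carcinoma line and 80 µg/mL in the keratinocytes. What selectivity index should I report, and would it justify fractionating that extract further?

An IC50 ratio works most cleanly for pure, stable compounds that neither alter the medium nor react with the readout. Yours is a crude mixture made in acid, so those assumptions deserve a quick check.

Leftover acid could in principle stress one line more than the other. However, much of the free hydrochloric acid leaves during drying, and even if the powder were entirely HCl, 20 µg/mL would be about 0.55 mM and your top dose about 2.7 mM. Your medium contains 44 mM bicarbonate, so the pH would fall by only about 0.03 units at worst. That cannot explain the killing. Residual salt is similarly negligible osmotically, although it adds weight and may make the active material look less potent in both lines equally.

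Leaf phenolics can also reduce tetrazolium directly, but changing to fresh medium removes most of that interference. They can generate peroxide in DMEM too, particularly with little serum and the slightly alkaline pH that this bicarbonate level gives under 5% CO2. As a rough estimate, though, 20 µg/mL of crude extract supplies only a few to ten micromolar phenolics, and papaya's flavonols are largely glycosides that oxidize relatively slowly. Killing by peroxide usually takes tens of micromolar, so I consider this an unlikely main explanation. A catalase comparison during follow-up would check it cheaply.

Report a selectivity index of about 4, calculated as 80 divided by 20, alongside both IC50 values and their uncertainty. The keratinocyte value is close to your highest dose, so it is the less certain of the two. Describe the result as selectivity between these two lines in a 48-hour metabolic assay. Fourfold selectivity at 20 µg/mL is a respectable result for a crude extract and justifies further fractionation, with both lines tested at each step.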